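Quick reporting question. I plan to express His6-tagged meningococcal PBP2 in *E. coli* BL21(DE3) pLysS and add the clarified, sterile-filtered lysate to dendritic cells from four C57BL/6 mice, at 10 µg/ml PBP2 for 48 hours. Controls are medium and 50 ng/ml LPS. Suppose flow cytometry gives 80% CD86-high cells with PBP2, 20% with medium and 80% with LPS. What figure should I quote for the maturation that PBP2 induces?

Let's picture what a dendritic cell meets when we add this preparation. Along with PBP2 comes everything soluble from broken E. coli, including LPS, lipoproteins, peptidoglycan fragments and nucleic acids. Clarifying and filtering remove debris and live bacteria, but these molecules pass through, and the His tag has purified nothing because we haven't run a column. Within minutes, TLR4 and TLR2 are signalling. Within hours, the cell is making cytokines and raising CD86, and at 48 hours it looks mature whether or not it ever noticed PBP2.

Could the contamination be too small to matter? If PBP2 is roughly a tenth of the lysate protein, we are adding about 100 µg/ml of total protein. E. coli contains very roughly one part LPS to fifteen or twenty parts protein, so that corresponds to several µg/ml of LPS before clarification. Even if only 1% remained, we would be near our 50 ng/ml positive control, and we expect far more to remain. The matching 80% values may simply be the ceiling for these cells, which would also hide any real PBP2 effect.

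So we have no figure to quote for PBP2, neither 80% nor the 60 percentage point increase. We can report only that PBP2-containing lysate gave 80% CD86-high cells against 20% in medium, and empty-vector lysate would very likely give about 80% too. To get a PBP2 figure, we should purify the protein, remove endotoxin and measure what remains, then compare a dose series with an identically processed empty-vector preparation. Testing TLR4-deficient cells and showing that protease digestion abolishes the activity would help establish that any remaining response belongs to the protein.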